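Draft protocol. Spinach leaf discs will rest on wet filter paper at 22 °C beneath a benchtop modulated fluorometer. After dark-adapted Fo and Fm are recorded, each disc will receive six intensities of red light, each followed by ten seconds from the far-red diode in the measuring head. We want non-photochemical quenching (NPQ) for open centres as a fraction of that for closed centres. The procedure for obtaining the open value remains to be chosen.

Comments. The natural choice would compare a baseline taken with an auxiliary source off against a very similar signal taken with it on. That assumes that the switch leaves the measurement itself untouched. Any crosstalk is otherwise counted as a response, and looms large beside a small true difference.

Here the signals are Fo and Fo′. Integral far-red sources can raise measuring-light output, which inflates Fo′ and would make your fraction too small. That is only a suspicion for your benchtop model, so build in both a calibration and a cross-check.

1. At your working settings, read an inert fluorescent standard and calculate g = far-red on / far-red off. Look for additive offsets with a non-fluorescent blank.
2. After each light step, record Fo′ under far-red, then F′ and Fm′ immediately before and during a saturating pulse.
3. Divide every reading made under far-red by g, unless g is one. Subtract the photosystem I contribution from all readings.
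4. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.
5. For each disc, regress Fm/F′ − 1 on NPQclosed, excluding anything recorded under actinic light. Check that the slope agrees with NPQopen/NPQclosed.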